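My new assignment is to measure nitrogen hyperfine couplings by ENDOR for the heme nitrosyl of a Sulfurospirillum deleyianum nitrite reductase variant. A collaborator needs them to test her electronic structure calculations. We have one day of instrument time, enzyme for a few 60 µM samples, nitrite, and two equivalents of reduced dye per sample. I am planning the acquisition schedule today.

Occupancy will decide my schedule. With so little reductant, escaping NO could leave half the sites or more empty, and halving the signal quadruples the averaging time. Excess NO should refill them.

After 30 minutes of anaerobic reduction with nitrite, I will add alkaline DEANO, an NO donor, to 1.8 mM, then hold the capped sample another hour before freezing. Variants can be that slow, probably because reduction waits on proximal ligand release. Full conversion is unproven for this protein, so I will verify it by ordinary EPR spin counting first.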